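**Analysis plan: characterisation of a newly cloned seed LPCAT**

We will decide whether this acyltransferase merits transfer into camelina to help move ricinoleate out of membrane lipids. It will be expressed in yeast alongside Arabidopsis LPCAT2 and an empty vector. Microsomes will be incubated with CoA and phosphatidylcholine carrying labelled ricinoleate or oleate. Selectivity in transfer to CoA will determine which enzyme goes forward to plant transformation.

Release of each acyl group will be defined as acyl-CoA plus free acid, minus the same total for the empty vector. Acyl-CoA will be counted from the washed aqueous phase and protein, and free acid from the chloroform after thin-layer chromatography.

Both are needed because LPCAT2 in yeast microsomes yields nearly all its released ricinoleate as free acid, even with an oleoyl-CoA trap, and other plant LPCATs appear to do likewise. Counting only acyl-CoA could eliminate our best candidate. We will advance the enzyme with the higher ricinoleate-to-oleate ratio of total release.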